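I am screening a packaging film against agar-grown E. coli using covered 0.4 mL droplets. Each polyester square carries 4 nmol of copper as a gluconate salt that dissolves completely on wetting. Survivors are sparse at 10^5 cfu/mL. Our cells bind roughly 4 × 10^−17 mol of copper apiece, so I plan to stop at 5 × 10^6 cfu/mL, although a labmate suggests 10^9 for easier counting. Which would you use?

Use your lower density. Your labmate's suggestion would be reasonable on solid copper, where binding sums can predict far too much protection and a heavier inoculum may simply leave proportionally more survivors. Ongoing release from the metal is one possible reason, though results vary among laboratories and anyone relying on it should test it.

Your squares release their entire 4 nmol on wetting and have nothing in reserve, so an ordinary mass balance applies.

Multiply density by droplet volume by binding per cell. At 5 × 10^6 cfu/mL, the cells could hold 0.08 nmol, or 2% of the supply. At 10^9 cfu/mL, they could hold 16 nmol, four times what is there, which could make a useful coating look inactive.

Keep the growth method, suspension medium and contact time as they are. Run the original and proposed densities alongside an intermediate one, using three independent cultures and uncoated controls. Calculate log10(control count / coated count) for each. If the reductions agree closely enough for your screen, adopt 5 × 10^6 cfu/mL and state that inoculum with your results.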